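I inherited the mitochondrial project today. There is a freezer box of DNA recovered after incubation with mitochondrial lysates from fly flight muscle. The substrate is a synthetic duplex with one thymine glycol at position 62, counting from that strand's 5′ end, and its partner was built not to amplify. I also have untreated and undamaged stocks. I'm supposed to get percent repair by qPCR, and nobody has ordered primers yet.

My instinct is to stop the primer short and let the lesion stall the enzyme. But thymine glycol leaks, so untouched substrate would look several percent repaired.

I need the primer lying across it, with its penultimate A opposite 62 and its 3′ tip opposite 61. That sounds like bridging the damage, yet it should cost unrepaired strands about five or six cycles. I must also use Taq without proofreading. Our high-fidelity mix would leave barely a cycle, perhaps by trimming the tip.

The evidence for this position covers just one sequence context, so I'll order primers ending opposite 63, 62, 61 and 60. I'll keep whichever best separates the two stocks while amplifying the undamaged one efficiently.

I'll titrate from 1 attomole to 1 femtomole, stepping from 64 to 60 °C over ten cycles before thirty at 60 °C.

For each tube I'll subtract a lesion-free reference amplicon's Ct, then the undamaged control's corresponding difference. Assuming doubling, f = 2^(−ΔΔCt). Untreated stock supplies background b, making percent repair 100(f − b)/(1 − b). Known mixtures will tell me how little I can resolve.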